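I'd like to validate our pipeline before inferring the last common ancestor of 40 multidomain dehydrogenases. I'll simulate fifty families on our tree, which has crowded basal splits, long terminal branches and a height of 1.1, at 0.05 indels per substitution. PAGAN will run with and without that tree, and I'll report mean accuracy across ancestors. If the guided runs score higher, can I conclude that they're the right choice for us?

Your test scores the whole output, whereas your project needs a single item from it. Many modest improvements can outweigh a few large losses in a mean, so the winner overall can be the loser where you need it.

The root is only one of the many ancestors on your tree, and the others will dominate the score. In simulated families of this kind, the true guide tree helps PAGAN at most nodes and hurts it considerably near the root, for reasons still unknown. A higher mean is therefore quite compatible with a worse last common ancestor, and you would have certified the wrong setting.

Keep the simulation, but score the root alone. Align each inferred root to the true one and calculate accuracy as 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. Watch the extra residues especially, since reconstruction seems to tolerate merged columns better than needlessly split ones.

Widen the field, too. Include MAFFT E-INS-i (`--genafpair --maxiterate 1000`), which suits proteins with several domains and which I'd expect to lead at the root, and PRANK with your tree, which helps that program at all depths. Always use the trusted tree for the reconstruction itself. Unless the root scores say otherwise, take E-INS-i as your main alignment and guided PRANK as the second, and run PAGAN, if at all, on its own guide tree.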